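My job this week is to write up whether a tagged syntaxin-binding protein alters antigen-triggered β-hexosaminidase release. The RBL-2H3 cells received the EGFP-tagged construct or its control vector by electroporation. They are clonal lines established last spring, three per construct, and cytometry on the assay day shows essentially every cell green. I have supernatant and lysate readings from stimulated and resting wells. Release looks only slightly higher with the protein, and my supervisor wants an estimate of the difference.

Could a large effect be looking small because the whole well was measured? It could after a transient transfection in which many secreting cells never received the plasmid. In that setting, a neomycin-resistance cassette and 0.6 mg/ml G418 during the second day can lift the expressing share from around half to almost nine in ten.

But these are established clones, and virtually all the cells were expressing when assayed. The observed difference is approximately the expressing fraction times the effect in expressing cells. Here that fraction is about one, so an extra enrichment step has nothing to remove.

I will therefore take the readings at face value. For each well I will subtract blanks and divide supernatant activity by the sum of supernatant and lysate activity. I will check resting release, average the repeats within each clone, and compare the two groups of clones with a confidence interval. If the difference is small relative to variation among clones, I will report no clear effect at this expression level.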